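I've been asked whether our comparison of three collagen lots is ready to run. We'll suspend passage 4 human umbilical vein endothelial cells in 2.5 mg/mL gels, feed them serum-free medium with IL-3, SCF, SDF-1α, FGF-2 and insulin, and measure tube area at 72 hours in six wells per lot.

The medium is inherited, so I should ask what it was developed for. A recipe tuned to one subject can make a different one look incapable. Glutathione, routinely added to glutathione transferase assays, speeds some fungal enzymes on a test ester but hides others, probably by competing with it.

Human dermal lymphatic cells would suffer here. On these five factors they mostly make cords that seem to disintegrate, whereas adding forskolin, IBMX, SB239063 and tubacin gives open tubes.

But that trouble requires a mismatch between cells and recipe. Umbilical vein cells are blood endothelium, which is exactly what this medium supports. The plan can run as written. I'll use the five factors, fix at 72 hours and compare lots at predetermined positions.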